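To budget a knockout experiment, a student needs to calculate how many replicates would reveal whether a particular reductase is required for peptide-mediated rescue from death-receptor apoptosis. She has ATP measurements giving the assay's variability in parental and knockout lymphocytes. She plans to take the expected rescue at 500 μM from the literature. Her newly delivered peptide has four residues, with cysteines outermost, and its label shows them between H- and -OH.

The replicate count depends on the expected rescue, so derive that first. Luminescence is background plus a signal roughly proportional to living cells, giving V = 100 × (treated − blank)/(untreated − blank).

Suppose a fraction s survives the stimulus, the peptide raises this to p, and a fraction t survives the peptide itself. Assuming independent effects, observed rescue is 100 × (tp − s). Borrowing a published effect assumes that t is near one.

Her label undermines that assumption. It denotes free ends, whereas published sequences often omit caps. With uncapped terminal cysteines at this dose, she should expect low t and little or negative rescue. More replicates cannot repair that.

She should check the published termini and obtain acetylated, amidated peptide. Because the toxicity is thinly documented, she should measure t for both forms in both lines, using peptide alone at 10 to 600 μM. She can then pilot reduced, capped peptide with the stimulus at doses where unchallenged V stays around 90 or above, and size the experiment from that rescue.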